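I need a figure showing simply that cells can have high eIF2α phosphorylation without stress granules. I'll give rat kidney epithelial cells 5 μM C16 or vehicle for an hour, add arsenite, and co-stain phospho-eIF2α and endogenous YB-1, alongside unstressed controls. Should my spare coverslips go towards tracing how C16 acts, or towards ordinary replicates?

The usual worry, that a kinase inhibitor might remove the phosphorylation unnoticed, is met by your staining for it in the same cells.

Your design does resemble those in which a drug's second action is mistaken for its first. Endocytosis inhibitors, for instance, can reduce particle attachment as well as entry, exaggerating an uptake route's importance. C16 likewise does more than inhibit PKR. Like actinomycin D, it displaces nuclear HuR and TIA-1 into the cytoplasm, which may explain why granules fail despite continued phosphorylation. Anyone assigning that failure to PKR would need to measure the shift.

But that error requires an attribution, and your figure makes none. A cell with high phosphorylation and no granules makes your point however C16 produced it. Use the coverslips for replicates, and report both stains cell by cell.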